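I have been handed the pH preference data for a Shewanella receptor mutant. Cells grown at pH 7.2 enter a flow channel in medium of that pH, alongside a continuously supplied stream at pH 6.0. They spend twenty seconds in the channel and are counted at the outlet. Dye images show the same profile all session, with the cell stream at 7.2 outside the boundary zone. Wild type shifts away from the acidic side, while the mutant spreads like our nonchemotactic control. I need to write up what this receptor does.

What matters most is confirming which pH the cells were sitting in when they responded, and the dye images settle that. Their own stream remains at 7.2, with acid encountered only at its edge.

I would distrust an endpoint count if someone had pipetted acid into a closed well and waited several minutes. The whole well can turn acidic, and a mutant's failure might then reflect its behavior at low pH even though it can still follow a gradient. I would need movies of the first seconds near a tiny source to sort that out. In this channel, fresh medium keeps the background fixed and exposure is brief, so I have no reason to rebuild the assay.

I will analyze the outlet counts as usual. For each independent culture, I will calculate the fraction of cells on the acidic side and compare strains. I will also check swimming speed and ask for the complemented strain. If speed is normal and complementation restores the shift, I will write that the receptor is required for avoiding this gradient, without claiming that it binds protons.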